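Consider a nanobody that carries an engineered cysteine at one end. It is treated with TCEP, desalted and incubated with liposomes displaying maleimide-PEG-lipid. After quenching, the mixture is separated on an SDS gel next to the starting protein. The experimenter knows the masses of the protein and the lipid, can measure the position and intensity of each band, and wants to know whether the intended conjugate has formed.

One would ordinarily measure how much free protein disappears, but that registers only the first attachment. TCEP can also open the buried disulfide, giving three thiols. Each captured thiol adds one lipid mass L to protein mass P, so M = P + nL and n = (M − P) / L. With P = 15.5 and L = 3 kDa, a 25 kDa band implies three anchors, although certainty requires mass spectrometry. To favor one, limit both reactants: use 200-fold TCEP for only 5 minutes at room temperature, desalt immediately, and couple to 4 mol% maleimide-lipid.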